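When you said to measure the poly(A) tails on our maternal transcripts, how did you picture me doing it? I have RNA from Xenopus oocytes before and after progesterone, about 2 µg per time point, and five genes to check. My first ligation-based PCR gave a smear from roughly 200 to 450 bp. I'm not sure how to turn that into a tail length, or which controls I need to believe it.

Your ligation PCR is the method I'd use, and a smear is expected because tails vary. Tail length is product size minus the adapter contribution and the distance from the forward primer's 5′ end to the cleavage site. If those total 180 bp, your tails span roughly 20 to 270 bases.

Ligate about 500 ng per time point, using that cDNA for all five genes. Run 25 to 30 cycles and compare smear midpoints on 2.5% agarose, remembering that PCR favours short tails.

- Treat another aliquot with oligo(dT) and RNase H before ligation. The smear should collapse to your tailless baseline. If it doesn't, try a nested primer.
- Check that mos or cyclin B1 lengthens after progesterone.
- Include no-RT and no-ligase reactions.
- Sequence a product to confirm the gene and cleavage site.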